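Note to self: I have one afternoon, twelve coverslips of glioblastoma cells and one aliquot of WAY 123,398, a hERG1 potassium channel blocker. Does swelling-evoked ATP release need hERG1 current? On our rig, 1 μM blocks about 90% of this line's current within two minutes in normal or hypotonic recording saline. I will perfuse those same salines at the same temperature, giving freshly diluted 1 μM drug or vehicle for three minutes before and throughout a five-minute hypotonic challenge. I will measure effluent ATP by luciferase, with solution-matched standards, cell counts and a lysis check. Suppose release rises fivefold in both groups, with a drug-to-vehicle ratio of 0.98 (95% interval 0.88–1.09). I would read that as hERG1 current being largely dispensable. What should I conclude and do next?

A null result with a blocker is only as good as the block. Here that has been measured in this line, on this rig, in both salines, and my three-minute pretreatment exceeds the two minutes needed. The drug is fresh and stays present throughout, so failed delivery or washout is a poor explanation.

What I have not measured is whether the remaining tenth of the current could do the whole job. If hERG1 merely held the membrane voltage past some threshold, a small residual conductance might suffice in a cell with little other leak. But swelling generally opens large anion conductances, against which that remnant should have little influence. Release would also have to be nearly flat across a tenfold change in current and then collapse below it. That is possible, but nothing here suggests it.

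A related doubt is that many hERG blockers need the channel to open, so voltage-clamp pulses could produce more block than intact cells experience. However, glioma cells tend to rest fairly depolarized, where some hERG channels open, and channels that stayed shut would be supplying no current anyway. Those opening during the challenge would meet the drug. This leaves a little uncertainty about timing, but hardly predicts an unchanged response over five minutes.

Could the assay conceal a real decrease? An effect of drug or tonicity on luciferase is covered by solution-matched standards, while cell counts and the lysis check address unequal coverslips and ATP from ruptured cells. Any remaining artefact would have to cancel the inhibition almost exactly. Meanwhile, the fivefold rise gives ample room to see a loss, and the interval argues against a reduction greater than about 12%.

I would be fairly confident that swelling-evoked ATP release in this line, under this challenge, is largely independent of hERG1 current. That claim concerns conduction and leaves other roles of the protein open. I will run the twelve coverslips as planned and, if those numbers come back, report the ratio and interval alongside the 90% block and move on.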